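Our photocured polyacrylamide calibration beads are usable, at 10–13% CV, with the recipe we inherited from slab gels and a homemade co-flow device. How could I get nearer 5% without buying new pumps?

Your best bet is to slow down until the device is dripping steadily, with each drop detaching right at the tip. Co-flow can reach 5% on ordinary syringe pumps, and 10 to 13% often means it is close to jetting. Halve both flows, keep the oil at roughly five to ten times the aqueous rate, and discard the first ten minutes of output. If the drops become too large, use a finer tip.

Then measure about 200 drops at the tip, after curing and after washing, to see where the spread appears:

- If sizes rise and fall rhythmically at the tip, suspect pump ripple. Use the smallest glass syringes that last the run, such as 1 mL for the aqueous phase, with stiff tubing and no bubbles.
- If sizes are erratic or drift, look for wetting or gel on the tip. Use a cleanly cut, centred capillary, make the glass hydrophobic, and shield the tip and syringe from the lamp. If a clean tip still jets and your recipe uses water-dispersible TPO, the powder's surfactant may be lowering the interfacial tension. Try the lowest loading that still cures fully with a longer exposure, or switch to LAP.
- If uniform drops are joined downstream by some about 26% wider, pairs are merging. Increase the surfactant, for example to 3 to 4% Span 80 in mineral oil, and cure before the drops crowd together.
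- If the spread appears only after washing, uneven curing is causing uneven swelling. Slab recipes can undercure in droplets, which take up oxygen from the oil. Lengthen the exposure and sparge the oil with nitrogen, then try 0.3 to 0.5% w/v LAP at 365 or 405 nm. Keep the acrylamide and bis unchanged, but recheck the modulus if these are stiffness standards, since a fuller cure can shift it.

Make sure each bead spans at least 50 pixels and is focused at its equator, so that measurement error isn't inflating the CV.

If you stall at 7 or 8%, wet sieving between two closely spaced meshes will trim the tails at some cost in yield, and it works on your existing stock too.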